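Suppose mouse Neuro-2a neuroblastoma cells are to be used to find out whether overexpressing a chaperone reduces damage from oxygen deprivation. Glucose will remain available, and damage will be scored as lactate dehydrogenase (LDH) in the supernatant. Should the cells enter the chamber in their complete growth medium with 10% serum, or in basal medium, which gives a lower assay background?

The choice follows from what makes up a reading.

1. A sample reading, S, combines LDH from damaged cells with background from the medium, B. Serum contains LDH, so each condition needs a cell-free blank.
2. Serum also affects growth, so each needs a fully lysed maximum, M. The fraction released is F = (S − B)/(M − B).
3. Some cells die even in air. The injury attributable to hypoxia is therefore W = F(hypoxia) − F(normoxia), within one medium.
4. A chaperone preventing a fraction p of that injury changes release by p × W. As W approaches zero, even perfect protection becomes invisible, however low the background.

In human SK-N-SH neuroblastoma cells, omitting serum can eliminate most of W. Findings vary among laboratories, and in Neuro-2a this is a risk to check. Measure W in both media, from equal starting densities, at 24, 48 and 72 hours.

Choose complete medium by default, and move to basal medium only if its W is clear and at least as large.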